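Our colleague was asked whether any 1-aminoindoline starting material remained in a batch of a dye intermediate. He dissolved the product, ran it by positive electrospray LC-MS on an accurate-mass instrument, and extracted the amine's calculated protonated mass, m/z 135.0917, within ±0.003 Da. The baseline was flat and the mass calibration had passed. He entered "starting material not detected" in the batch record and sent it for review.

The entry is premature. N-aminoindolines can oxidise so easily that their main ion is [M+H−2H]⁺, which his window would exclude however good the calibration was.

He should reopen the file and extract 133.0760, which is 2.01565 Da lower, alongside the original trace. Both candidates deserve equal weight for now, since the evidence for a dominant lighter ion concerns the 2-methyl relative and may not transfer.

A full scan of fresh starting material at low collision energy will show what forms. Spiking it into the product will then reveal which ion is most consistently distinguishable from noise. He should use that one, without demanding the other at the lowest levels, and confirm that ratio and response withstand changes in concentration, matrix and run position.

Any hit must match the standard's retention time, because protonated 1-aminoindole has exactly the same formula as the lighter ion. Ideally, he should inject that compound too. If both traces are empty, he should check 131.0604 for further oxidation before reporting a result with its detection limit.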